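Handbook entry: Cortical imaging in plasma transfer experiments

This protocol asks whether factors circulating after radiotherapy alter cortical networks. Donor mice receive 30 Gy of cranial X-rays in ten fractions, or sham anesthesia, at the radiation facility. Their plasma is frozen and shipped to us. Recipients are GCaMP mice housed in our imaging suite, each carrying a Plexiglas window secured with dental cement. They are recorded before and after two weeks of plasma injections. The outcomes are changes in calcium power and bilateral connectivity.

Each movie records cortical fluorescence after it has passed through bone, cement, and plastic. Comparing changes between groups therefore assumes that treatment leaves those layers alone. That assumption can fail when a course of X-rays is delivered through an implanted window, because optical damage can imitate lost activity and is missing from shams. Although that effect is poorly characterized, it is reason to irradiate before implanting in such experiments.

Here, only the donors are irradiated. The recipients' windows never meet the beam, so use the standard design and keep the baseline.

1. Implant age-matched recipients over the same few days. This makes ordinary window aging comparable between groups.
2. Allow recovery, then provide a week of head-fixation training, since stress and movement alter the recordings.
3. Record a baseline from every recipient. This accounts for stable individual differences in activity and indicator expression.
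4. Randomize recipients to plasma from irradiated or sham donors, using coded tubes and one donor per recipient. Coding keeps the operator blind, and separate donors keep the replicates independent.
5. Give equal volumes on the same schedule, so that both groups experience the same handling and fluid load.
6. Repeat imaging at the same time of day with the original settings. Inspect raw brightness and vessel definition as usual, because any implant can loosen or become scratched.
7. Correct for hemoglobin absorption before calculating power and correlations, because changes in blood volume and oxygenation affect the detected fluorescence.
8. Subtract each recipient's baseline from its follow-up, using log power and Fisher-transformed correlations. Compare these changes between groups, counting each recipient once. The sham plasma group accounts for elapsed time and repeated injections.

Report the difference in mean change, with its confidence interval, as the effect of plasma from irradiated donors.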